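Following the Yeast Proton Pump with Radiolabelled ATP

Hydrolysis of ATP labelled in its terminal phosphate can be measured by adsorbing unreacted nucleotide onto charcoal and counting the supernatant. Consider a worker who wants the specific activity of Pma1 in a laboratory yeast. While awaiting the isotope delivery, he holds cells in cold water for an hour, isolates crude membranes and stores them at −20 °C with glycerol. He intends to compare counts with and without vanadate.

Sensitive counting cannot recover lost activity. Withholding glucose costs around 80%, and freezer storage around 50% even in glycerol, so together they may render Pma1 undetectable. Vanadate still lowers the counts, but oligomycin-sensitive ATPases can explain the whole decrease. Therefore, prepare membranes from unstarved cells on the assay day. Measure the decrease caused by 400 µM vanadate, and subtract that caused by 40 µM oligomycin in parallel tubes. Evidence for the size of these losses is narrow, and comparing fresh with thawed aliquots establishes the storage loss locally.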